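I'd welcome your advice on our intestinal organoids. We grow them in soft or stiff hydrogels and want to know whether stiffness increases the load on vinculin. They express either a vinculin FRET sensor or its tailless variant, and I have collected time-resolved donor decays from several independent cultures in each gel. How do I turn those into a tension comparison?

Most people would take an average lifetime and subtract the tailless value. However, averaging lets autofluorescence masquerade as relaxation, and subtraction assumes that truncation removes only force. Tailless controls do usually show higher FRET, but the opposite can occur with nuclear envelope sensors in mouse embryos. How widely that applies is unclear, so check yours.

1. Fit two exponentials, with the instrument response, to each complete field by Poisson likelihood. If a fast component is supported, treat it as likely autofluorescence.
2. Hold its lifetime and the response constant while fitting pooled adhesion photons. Cut late background with one goodness-of-fit rule and retain the slower lifetime.
3. Add donor-only organoids, which should give the longest value.
4. Confirm that tailless reaches the same adhesions, stays constant across regions and gels, and has a lower mean than the sensor.
5. Inhibit Rho-kinase alongside vehicle. The sensor should drop towards tailless, though perhaps incompletely. Try stretch too, examining mean and variance.

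Passing these checks qualifies tailless as a baseline. Report relative tension from the sensor in stiff versus soft gels, with cultures as replicates.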